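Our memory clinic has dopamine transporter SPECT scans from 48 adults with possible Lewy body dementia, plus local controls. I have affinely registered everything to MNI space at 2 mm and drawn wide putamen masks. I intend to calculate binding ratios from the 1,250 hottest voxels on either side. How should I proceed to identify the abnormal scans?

A quick analysis could label small-headed patients normal despite real loss. Striata scale only as intracranial volume^0.4, so registration leaves theirs oversized, and 1,250 voxels capture just the most intense part.

Use **round(1250 × DET^0.6)** voxels per side instead. DET is the absolute determinant of the affine from native to template millimeters, and it must be larger for smaller heads. Compute (selected mean / reference uptake) − 1 and classify the lower side against limits recalculated from your controls. Check in those controls that the correlation with DET shrinks, although some will remain.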